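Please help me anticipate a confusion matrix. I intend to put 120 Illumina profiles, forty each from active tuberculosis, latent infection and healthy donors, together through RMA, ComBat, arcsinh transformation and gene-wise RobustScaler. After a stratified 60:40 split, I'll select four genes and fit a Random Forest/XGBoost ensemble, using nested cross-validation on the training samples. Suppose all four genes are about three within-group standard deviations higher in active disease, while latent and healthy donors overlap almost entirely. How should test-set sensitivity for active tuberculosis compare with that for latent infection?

I count 48 test samples, sixteen per class. A three-standard-deviation shift gives roughly 93% sensitivity from one gene with a midpoint threshold, and four genes should do better unless they are almost perfectly correlated. Latent samples will be easy to recognise as not active, but the model has almost nothing to separate them from healthy ones.

I do wonder about leakage, since preprocessing precedes the split. Label-free normalisation and scaling should add little optimism beside a gap this large. ComBat given disease labels could exaggerate group differences in unbalanced batches, so I'd keep test labels out of it. Still, latent and healthy samples overlap in the very genes the model uses, so no useful separation has been manufactured there, and any noise the trees learn won't carry over.

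I'd therefore expect active sensitivity of roughly 95 to 100%, or fifteen to sixteen correct, against about 50% for latent infection. Around eight latent samples should be called latent and eight healthy, with perhaps an occasional one called active, and the healthy row should look much the same. Latent sensitivity could easily land between 30 and 70% in one split, while overall accuracy should be near two thirds.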